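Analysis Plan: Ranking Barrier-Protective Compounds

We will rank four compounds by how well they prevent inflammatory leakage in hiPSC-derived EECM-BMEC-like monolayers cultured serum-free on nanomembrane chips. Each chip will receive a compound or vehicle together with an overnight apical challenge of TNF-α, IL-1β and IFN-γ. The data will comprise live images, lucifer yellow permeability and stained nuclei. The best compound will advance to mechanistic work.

Set the challenge near 25 pg/ml per cytokine, subject to a pilot at 0, 1, 10, 25, 50 and 100 pg/ml, since that starting value comes from only one line. It should disrupt most barriers, whereas 10 pg/ml mainly activates them. From about 50 pg/ml cells are lost, so a customary ng/ml challenge could conceal protection behind leakage through bare membrane.

We will score whole-membrane coverage in live images before analyzing permeability. Compounds will then be ranked against vehicle, with nuclear counts and the number of chips too damaged to assay reported for every group.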